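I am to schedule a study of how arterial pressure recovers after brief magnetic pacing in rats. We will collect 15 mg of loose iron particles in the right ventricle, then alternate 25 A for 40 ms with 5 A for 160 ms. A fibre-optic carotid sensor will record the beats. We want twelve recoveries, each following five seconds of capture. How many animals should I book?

Magnetic interference would be the usual worry, but our beats are recorded optically. What gives me pause is that the force on a loose striker never lets up. Anything already pressed against its target can only push harder, which does little if the target responds to sudden deformation.

The ventricular wall is probably such a target, and our 5 A would keep the iron lying against it. With that baseline I should expect hardly any captured beats, so I could fill the calendar and have no recoveries to analyse.

I will change the drive before booking. After steady collection, I'll use square pulses of 20 A for 40 ms, with the field fully off for 160 ms, and confirm that the measured current reaches zero. That means accepting washout and only about 4–20 seconds of capture. I'll therefore budget one recovery per rat, and book twelve plus spares for those that fall short of five seconds.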